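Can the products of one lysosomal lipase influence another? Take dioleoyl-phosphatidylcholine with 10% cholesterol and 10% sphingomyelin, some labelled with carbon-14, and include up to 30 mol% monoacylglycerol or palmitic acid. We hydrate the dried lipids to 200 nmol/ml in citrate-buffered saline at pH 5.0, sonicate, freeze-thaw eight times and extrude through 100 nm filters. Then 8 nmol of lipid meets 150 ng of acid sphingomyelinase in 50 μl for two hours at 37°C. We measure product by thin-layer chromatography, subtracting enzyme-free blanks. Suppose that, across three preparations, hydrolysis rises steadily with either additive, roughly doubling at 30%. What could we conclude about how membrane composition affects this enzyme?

The obvious reading is that monoacylglycerol and palmitic acid make membrane sphingomyelin easier for acid sphingomyelinase to hydrolyse. We have held the enzyme and substrate amounts constant, subtracted non-enzymatic breakdown, and seen a graded response across three preparations.

Both additives have a single tail, though, so we might wonder whether they act as detergents. If they broke the vesicles into micelles or much smaller particles, more substrate would be exposed, and activity could rise for that reason alone. To do so, they would need large or charged head groups relative to their tails, as lysophosphatidylcholine and soaps have. Palmitic acid in a phosphatidylcholine bilayer has an apparent pKa of roughly 7, so at pH 5.0 it is almost entirely uncharged and stays in the membrane. Long-chain monoacylglycerols are likewise uncharged and poorly soluble, with small heads that do not favour ordinary micelles. Even at 30 mol%, we have only 48 μM additive among 112 μM of other lipids, a proportion the bilayer can accommodate.

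Vesicle size is also an unlikely explanation, because we extrude every mixture through the same 100 nm filters with the additive already present. A 100 nm vesicle has roughly 54% of its lipid in the outer leaflet, and even halving its diameter would raise that only to about 59%. The modest size differences left after extrusion could hardly yield a doubling.

The straightforward reading therefore holds. We can conclude that both lipolysis products stimulate sphingomyelin hydrolysis in these bilayers in a dose-dependent way, reaching about twofold at 30 mol%. Altered lipid packing could improve enzyme binding or access to the substrate, and our assay does not distinguish between those mechanisms. In this model membrane, the products of one lysosomal lipase do promote the work of another.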